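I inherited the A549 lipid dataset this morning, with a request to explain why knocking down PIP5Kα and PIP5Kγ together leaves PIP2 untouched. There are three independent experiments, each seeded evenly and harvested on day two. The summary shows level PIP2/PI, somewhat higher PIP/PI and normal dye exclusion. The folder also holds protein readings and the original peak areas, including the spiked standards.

Before explaining untouched PIP2, I need to know that it is untouched. Both plots divide by PI, which this double knockdown can lower in living cells. Suppose PI and PIP2 each dropped to 0.7 of control. I would get that same level plot, and constant PIP would read about 1.4.

I don't know whether A549 behaves this way, as the evidence is slim. I'll calculate PI over its standard, pair knockdown with control within experiments, and consult protein for differences in input. The ratios stay only if the confidence interval excludes a drop that changes my answer.

Failing that, I'll use standard-corrected PIP2 per unit protein. Could three experiments be enough? I need about 16 × (CV/d)² per group for 80% power. If the control coefficient of variation were 0.3 and the loss 0.3, that means sixteen. I may have to write "undetermined".

Then I'd request half-hour dose series with two pan-PIP5K inhibitors, preferably unrelated, reaching soluble micromolar concentrations and checking PI again. Compensation blots can wait until I know PIP2 really holds.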